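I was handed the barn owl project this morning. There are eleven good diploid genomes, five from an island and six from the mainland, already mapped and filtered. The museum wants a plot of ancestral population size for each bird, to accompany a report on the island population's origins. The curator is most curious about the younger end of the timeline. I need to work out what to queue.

PSMC is the natural tool, but the curator would read any sharp recent peak as an owl boom, and it might just be one badly estimated interval. My first instinct is to split the opening interval for everybody. That won't do, because the same change can clear one bird's spike and manufacture another's.

So I need 33 runs, with each owl under `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, and only `-p` changing. Without the unsplit baseline I couldn't see damage done by splitting.

For each bird I'll overlay the results, divide any suspicious interval's Ne by its higher neighbor's, and keep the run whose worst spike is mildest. All-clean birds stay unsplit. I won't count broad swells as faults, and a spike that never goes away gets labeled unresolved.

Then I'll check agreement in deep time and within each population, bootstrap my picks, and record them alongside the alternatives. An island difference has to persist on a shared pattern too. I can't assume smoothest means truest, so I'll compare with SMC++ and shade out about the last thousand generations.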